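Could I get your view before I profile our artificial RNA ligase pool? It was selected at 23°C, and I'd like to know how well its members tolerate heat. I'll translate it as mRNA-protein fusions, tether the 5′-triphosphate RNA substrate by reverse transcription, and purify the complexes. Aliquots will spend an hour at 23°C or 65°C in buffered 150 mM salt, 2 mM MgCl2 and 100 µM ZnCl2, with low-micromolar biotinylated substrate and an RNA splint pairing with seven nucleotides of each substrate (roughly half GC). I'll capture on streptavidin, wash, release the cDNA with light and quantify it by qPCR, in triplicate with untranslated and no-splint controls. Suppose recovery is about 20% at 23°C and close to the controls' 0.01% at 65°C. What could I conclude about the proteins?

Let's follow one cDNA to the qPCR tube. It starts attached to its protein and the triphosphate substrate, and losses during translation and purification are shared by both aliquots. To be counted, it must acquire biotin, which requires both a working enzyme and a splint holding the two RNA ends together.

Each side of that junction has just seven base pairs. At half GC, low-micromolar strands and this salt, we'd estimate melting at roughly 30–45°C. That works at 23°C, but 65°C is at least twenty degrees too warm, and we need both arms paired at once. Stacking across the nick helps, though hardly enough. A protein might stabilise the junction, but selection at 23°C never demanded that much grip. So even a perfectly folded ligase will rarely see an assembled substrate. Its cDNA gets no biotin and leaves in the wash, just as in our no-splint control.

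Could we instead be making product and losing it? Magnesium and zinc promote RNA cleavage at 65°C, which could separate biotin from cDNA. But going from 20% to 0.01% is a 2,000-fold drop, and an hour at these concentrations should cost us only a modest fraction. Capture, light release and qPCR are then the same for both aliquots, so they won't create the difference. Our negative controls can't locate the failure, since they read low either way.

We can conclude that the pool contains active, splint-dependent ligases at 23°C, but essentially nothing about their heat tolerance, because splint melting alone predicts background at 65°C. We should lengthen the pairing to roughly 20 nucleotides per side, extending the substrates if necessary, confirm by a melting curve in this buffer that it holds at 65°C, and repeat both temperatures. Preheating the fusions and assaying at 23°C is also useful, though it only tests irreversible inactivation.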